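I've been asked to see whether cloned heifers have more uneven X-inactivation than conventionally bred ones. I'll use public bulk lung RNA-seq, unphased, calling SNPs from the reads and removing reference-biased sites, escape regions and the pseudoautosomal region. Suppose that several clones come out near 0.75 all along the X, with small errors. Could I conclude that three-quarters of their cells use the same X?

Genes that escape silencing are the obvious objection, but I'm already removing those regions. What bothers me more is judging groups by a number that could be large for two reasons. A group well supplied with the irrelevant one wins anyway. I remember that a bacterial colony's halo on oil-sprayed agar reflects how far its surfactant moves as well as how active it is, so a weaker producer can rank first, probably thanks to solubility.

My second reason would be a library with uneven alleles everywhere. Some public cattle samples are like that, and chimerism, pooling or contamination might explain them. A few among the clones would have me blaming cloning for a peculiarity of the samples.

So I could write "X-linked allelic imbalance" and nothing stronger, small errors notwithstanding. First I must send two autosomes, matched to the X for size, through the very same calling, filtering and fitting, in every animal of both groups. I'll exclude any sample scoring a folded 0.60 or more on either. Only for clones that pass can 0.75 mean about three cells in four.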